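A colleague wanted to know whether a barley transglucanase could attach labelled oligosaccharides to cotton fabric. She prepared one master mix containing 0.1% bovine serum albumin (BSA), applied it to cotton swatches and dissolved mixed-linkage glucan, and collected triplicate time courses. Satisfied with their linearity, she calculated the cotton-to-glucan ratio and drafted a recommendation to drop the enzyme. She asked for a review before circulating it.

Repeat both assays across 0–10% BSA, including 3%, before rejecting this enzyme. Cotton can appear a poor donor at 0.1%, probably because it traps enzyme, and linearity cannot exclude that. Percent-level BSA may raise cotton activity substantially with little effect on glucan. This is not established for every enzyme, so also hold enzyme on moist cotton overnight without acceptor at each concentration. Elute for six hours and divide the eluate's activity on glucan by that of identically handled, cotton-free enzyme. Recovery that improves with BSA supports trapping. Report the ratio and dose where cotton activity first levels off.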